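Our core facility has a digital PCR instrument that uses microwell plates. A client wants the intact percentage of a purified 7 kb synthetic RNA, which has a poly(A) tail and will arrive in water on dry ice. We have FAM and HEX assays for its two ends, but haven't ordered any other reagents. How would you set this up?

You'll be asking whether two distant sites travel together, with a conversion standing between sample and signal. Any site left behind during conversion gets blamed on the sample.

For you, that conversion is reverse transcription. An enzyme starting at the tail may never reach the far end, and random priming scatters the ends among different cDNAs. You could tell your client that good RNA is degraded.

I'd order a one-step kit, so that the RNA is already in its well when copied, and apply a Poisson correction for ends that coincide by chance. In droplets, such two-region assays can nearly equal electrophoresis up to about 9 kb. I only suspect that microwells behave likewise. One-step can undercount too, and labs' findings conflict for no known reason, so first run a similarly long RNA characterised by electrophoresis and see whether you recover its intact percentage.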